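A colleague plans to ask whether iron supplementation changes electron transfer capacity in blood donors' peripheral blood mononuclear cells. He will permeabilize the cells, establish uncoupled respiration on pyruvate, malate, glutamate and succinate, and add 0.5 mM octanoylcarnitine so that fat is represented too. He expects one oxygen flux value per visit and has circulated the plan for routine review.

Most people would start the same way, supplying every fuel and treating the last rate as the maximum. With human mononuclear cells, however, octanoylcarnitine added to the uncoupled chamber may slow oxygen consumption, leaving him with an underestimate. Fat oxidation is better measured on a second portion of cells, run in parallel with ADP and no uncoupler. He should move the octanoylcarnitine to that run, end the capacity run at the succinate plateau, and compare visits using capacity on the four remaining substrates.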